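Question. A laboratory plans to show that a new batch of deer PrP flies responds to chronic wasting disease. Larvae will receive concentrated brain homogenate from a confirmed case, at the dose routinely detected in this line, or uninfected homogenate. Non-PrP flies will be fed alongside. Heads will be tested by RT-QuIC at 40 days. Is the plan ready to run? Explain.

Model answer. Leftover inoculum might be mistaken for new seeding, but the non-PrP flies control for that.

The plan also rests on one molecular readout. A readout proved on one kind of sample can miss another, so that a negative misleads. In these flies, infected blood hastens climbing decline and death without giving detectable seeding, perhaps because its prions are scarce or propagate differently. Blood must therefore be judged by phenotype.

That trouble requires a departure from the material or dose on which the readout works. Here the inoculum is brain, at a dose known to be detected, and such brain produces seeding as well as illness. Run the plan as written, and accept the batch if only PrP flies fed infected brain give seeding.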